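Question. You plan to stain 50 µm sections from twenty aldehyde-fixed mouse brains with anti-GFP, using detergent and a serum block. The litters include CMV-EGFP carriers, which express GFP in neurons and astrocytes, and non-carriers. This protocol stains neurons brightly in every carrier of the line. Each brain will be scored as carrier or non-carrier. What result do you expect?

Model answer. Presence is being judged by antibody binding in crosslinked tissue, and a covered binding site can make a protein seem absent. Similarly, some antibody fragments fail to bind assembled HIV envelope protein, probably because adjacent subunits hide their site.

In fixed brain, astrocytes containing GFP can stain weakly beside bright neurons, probably through such masking. A comparison of cell types would therefore need heat retrieval. However, to change a score here, masking would have to erase the signal from a whole brain, and every carrier has bright neurons.

I expect two clear groups: carriers with bright neurons, perhaps among faint astrocytes, and non-carriers with background alone. Missed astrocytes cannot move a brain between groups. Stain as planned, image at constant settings, and score by the neurons.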